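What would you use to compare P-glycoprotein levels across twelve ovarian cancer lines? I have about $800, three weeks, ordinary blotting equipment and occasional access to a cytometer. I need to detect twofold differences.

I'd use a quantitative western blot, which can resolve twofold differences and doesn't depend on cytometer access. Allow about $400 for a knockout-validated ABCB1 monoclonal and the rest for consumables.

1. Harvest three independent cultures per line at similar confluence. Borrow a positive and negative pair, such as NCI/ADR-RES and OVCAR-8.

2. Lyse in RIPA with protease inhibitors, measure by BCA, and warm in reducing sample buffer at 37°C for 20 minutes. Boiling aggregates P-glycoprotein.

3. In week one, run twofold dilutions from 40 down to 2.5 µg to find the linear range. Use a 7.5% gel and wet transfer, and expect a broad band near 170 kDa.

4. In week two, run each replicate set on a 15-well gel with a shared reference lysate. Normalize unsaturated signals to total protein, then to that reference. This leaves week three for repeats.

Many unselected ovarian lines express very little P-glycoprotein, so report blank lanes as below detection, without calculating ratios.

Flow cytometry with PE-conjugated UIC2 is better if you care about surface protein, suspect a small positive subpopulation or only have film for blots. Include a viability dye and measure each line's own background. If activity is the real question, measure rhodamine 123 efflux with and without tariquidar.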